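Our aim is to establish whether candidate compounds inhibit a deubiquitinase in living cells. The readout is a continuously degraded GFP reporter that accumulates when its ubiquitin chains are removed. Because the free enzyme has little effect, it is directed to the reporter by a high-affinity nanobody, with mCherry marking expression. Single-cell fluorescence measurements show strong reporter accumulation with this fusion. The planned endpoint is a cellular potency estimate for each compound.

The primary control will be an otherwise identical fusion carrying catalytically dead enzyme. Strong accumulation does not prove activity, because tight tethering can protect a reporter almost completely without deubiquitination. A potent inhibitor would then be scored as inactive. The nanobody alone reproduces only part of this protection.

Active and dead fusions will be compared at equal mCherry. If both are bright, we will redesign the binder, since background subtraction would leave almost no window. We will screen single interface substitutions, beginning with R35Q if the binder is vhhGFP4, each with active, dead and no enzyme.

A variant whose dead fusion remains bright will be rejected as too tight. One whose active fusion resembles free enzyme will be rejected as too weak. Among the rest, we will take the widest separation that retains a strong signal and confirm its response to a known inhibitor. This check is necessary because support for the approach is limited to truncated USP7 and USP28 in 293T cells.

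Potency will be fitted from untreated-normalized fluorescence after dosing stable pools for 16–24 hours, with a second tethered deubiquitinase as a counterscreen.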